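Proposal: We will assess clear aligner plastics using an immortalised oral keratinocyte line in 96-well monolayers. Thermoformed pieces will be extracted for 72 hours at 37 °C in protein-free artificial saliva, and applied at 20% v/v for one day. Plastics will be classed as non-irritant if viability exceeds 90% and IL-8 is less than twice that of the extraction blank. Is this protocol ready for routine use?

Review: The pass mark is defined entirely by a comparison group that undergoes a substantial exposure of its own. Wherever that exposure elicits the response under study, the treatment must clear a raised bar. Psychologists encounter this when they use a nature video as the control for inducing feelings of detachment: solitary viewing in a dim room is itself mildly dissociating, and the induction seems weaker than it is.

Here a fifth of the medium is replaced by saliva. Were that to raise IL-8 tenfold, a plastic adding five times the resting output would read only 1.5 times the blank, and pass.

This is a realistic concern. In primary oral epithelial monolayers, 5–20% protein-free saliva can elevate IL-8 dose-dependently, reaching about 15-fold, with no fall in viability. The cause is unresolved and the evidence narrow, so your line may differ, but the viability criterion cannot tell you.

Before approval, please compare 1, 2.5, 5, 10 and 20% blank saliva with medium alone. Specify a tolerance from control variability, adopt the highest percentage that meets it, and show that a known inflammatory stimulus fails your non-irritant criterion there. If none meets it, extract in medium or qualify a three-dimensional tissue. Report absolute IL-8 and the blank-to-medium ratio with each classification.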